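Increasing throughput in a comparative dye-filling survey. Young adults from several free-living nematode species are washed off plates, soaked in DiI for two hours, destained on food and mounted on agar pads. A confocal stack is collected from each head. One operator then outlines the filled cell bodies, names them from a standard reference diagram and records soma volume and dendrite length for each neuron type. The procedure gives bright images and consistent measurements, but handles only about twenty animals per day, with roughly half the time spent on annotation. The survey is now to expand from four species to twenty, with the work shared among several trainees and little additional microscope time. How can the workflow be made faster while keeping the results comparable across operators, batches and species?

Automate the outlining and shorten the imaging, but validate the cell names in each species before scaling up. Dye uptake and cell positions vary between species, so a single diagram can produce consistent measurements of the wrong neuron. Even a matching pattern can mislead: the dorsal trio runs ASK, ADL, ASI from front to back in C. elegans, but probably ADF, ASK, ADL in Pristionchus pacificus.

Build a reference for each species, including the original four, from about ten good animals, using position, dendrite path and axon route. Anchor the trio on ADL, looking for an axon that bypasses the amphid commissure, enters the nerve ring laterally and forks. Give uncertain cells neutral labels and compare them as groups until morphology or markers support homology, remembering that a group's members may differ between species.

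Train Cellpose or ilastik on the existing outlines, trace dendrites with SNT in Fiji, and have trainees correct the results, with "unidentified" allowed. Check against manual measurements in every new species. If correction remains slow, record counts and positions throughout and measure volumes in a subset.

To save confocal time, stagger staining, prescreen on another microscope, mount 20 to 30 animals per pad and queue tightly cropped stacks. Use the existing variance to set sample sizes; about five animals from each of three independent batches is a reasonable start. Dendrite lengths can move to widefield.

Fix the developmental stage, destaining time and voxel size, and avoid saturation, since brightness affects apparent volume. Include C. elegans in each batch and record head length to account for size. Spread species across trainees and days, and have 10% of stacks scored twice blind, so operator differences cannot masquerade as species differences.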